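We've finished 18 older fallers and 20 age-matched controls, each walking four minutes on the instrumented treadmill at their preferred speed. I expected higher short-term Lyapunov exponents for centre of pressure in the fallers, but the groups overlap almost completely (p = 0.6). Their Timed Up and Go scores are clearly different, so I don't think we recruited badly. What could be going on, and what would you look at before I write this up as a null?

My best bet is that preferred speed is masking a difference, or that treadmill COP simply isn't sensitive to what separates your groups. Timed Up and Go involves rising, turning and speed, so it can differ while steady walking stability doesn't.

Compare the groups' speeds and stride counts first. Fallers probably walked more slowly, giving fewer strides in four minutes, and both speed and series length affect the exponent. Reanalyse with the same number of strides for everyone (150 if you have them), resampled to an average of 100 points per stride, and express divergence per stride. Plot the exponent against speed and report the comparison with and without speed as a covariate, since slowing down is itself part of being a faller. Check handrail use too, because even light touch stabilises gait.

Next, look at the signal. Combined COP is dominated by the transfer between feet, and the fore-aft component includes drift along the belt. Analyse the mediolateral direction separately, remove slow drift and overlay everyone's divergence curves. Use one delay per signal, from its first mutual information minimum, and one dimension, such as 5, for everyone. Check that the fit spans the rapid rise and ends before the plateau. In healthy adults that rise can last about 1.5 to 2 strides for mediolateral COP and longer for fore-aft, so the usual 0 to 0.5 stride may catch only its start. Timings may differ in fallers or after drift removal, so go by your own curves. If the window misses much of the rise, also try fitting from 10% to 90% of the way from the starting value to the plateau. If you recorded trunk acceleration or markers, try those, as the evidence linking divergence to falls is stronger for trunk motion.

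Then consider measurement noise. Older adults may still be adapting to the treadmill during a four-minute walk, so compare exponents from the first and second halves. A consistent shift suggests adaptation, while poor agreement in rank suggests an unreliable estimate. Also check whether your fallers include people with a single accidental trip, who may walk much like controls.

If the overlap survives, write it up with the effect size and confidence interval, labelling the extra analyses as exploratory. Your sample has 80% power only for a difference of about 0.9 standard deviations, so a moderate effect could have been missed.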